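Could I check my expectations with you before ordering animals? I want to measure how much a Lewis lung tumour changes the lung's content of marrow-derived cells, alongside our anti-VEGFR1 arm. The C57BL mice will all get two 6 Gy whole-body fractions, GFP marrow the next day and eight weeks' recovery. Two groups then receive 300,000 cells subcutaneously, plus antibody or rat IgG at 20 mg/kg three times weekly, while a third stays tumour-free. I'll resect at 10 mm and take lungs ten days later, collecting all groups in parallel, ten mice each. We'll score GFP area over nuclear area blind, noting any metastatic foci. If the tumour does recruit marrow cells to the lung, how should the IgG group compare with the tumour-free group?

Your tumour-free lungs will already contain plenty of GFP. Twelve gray can inflame the lung, and donor cells will replace many resident macrophages as well as circulating leukocytes. However, every group has the same irradiation, graft and recovery, and you are collecting in parallel. To create a false difference, that background would have to vary systematically between groups, which is unlikely. Irradiation could alter the size of the response, but a tumour-dependent increase would still be real in these chimeras.

What doesn't automatically cancel is that the IgG mice also have surgery and repeated foreign protein. To explain the result, these would need to sustain a substantial lung infiltrate. Inflammation from an uncomplicated subcutaneous resection should largely settle within ten days, and nonspecific rat IgG is unlikely to rival a tumour as myeloid-stimulating as Lewis lung. Giving the tumour-free mice IgG and sham surgery would close that small gap without extra animals.

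Metastases could also affect the ratio, since they attract GFP-positive cells while adding GFP-negative nuclei. That matters mainly if foci occupy much of the scored area, and as you are already noting them, you can score uninvolved lung separately.

So if the tumour recruits marrow cells, expect a higher GFP-to-nuclear area ratio in the IgG group, above a clearly positive tumour-free baseline and probably most marked around foci. The design supports that comparison, and I would order the animals. At this time point, the difference reflects the tumour and any metastases together, so it won't establish that recruitment preceded seeding.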